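It is easy to score a weak auxin mutant of Arabidopsis as healthy, because its roots look almost normal on horizontal plates in constant light. Grown vertically, and moved from darkness into light, the same hormone-deficient plant loses its sense of down and its root tips deteriorate. The reason is unknown.

Pigmentation screens can mislead too. Melanoma cells cultured alone receive none of the hormone that skin normally provides, so an extract that boosts the hormone's action appears worthless until a trace is supplied. These cases share a pattern: the convenient setup lacks whatever brings the effect out. Consider that when bringing us a request like this one.

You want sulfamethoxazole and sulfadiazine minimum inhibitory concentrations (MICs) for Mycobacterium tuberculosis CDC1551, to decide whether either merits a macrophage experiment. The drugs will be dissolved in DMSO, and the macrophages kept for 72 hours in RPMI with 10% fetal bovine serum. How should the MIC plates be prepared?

Our default 7H9 would be your horizontal plate, an environment in which a defect goes unnoticed. It lacks vitamin B12, which host cells appear to pass to bacteria much as skin supplies the hormone. You could end up rejecting both drugs needlessly.

CDC1551 carries a defective MetH methionine synthase. B12 represses the reserve enzyme, MetE, so folate cannot be recycled and sulfonamide susceptibility climbs steeply. Ask us for three media: unsupplemented, with 1 µM cyanocobalamin as a starting dose, and with B12 plus 1 mM methionine. Cover 0.03–64 µg/mL sulfamethoxazole in twofold steps, and pilot the sulfadiazine range. Unlike the trace of hormone, B12 may act alone, starving this strain of methionine, so every medium needs a growing drug-free control. Include MetH-intact H37Rv throughout before claiming activity against tuberculosis generally.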